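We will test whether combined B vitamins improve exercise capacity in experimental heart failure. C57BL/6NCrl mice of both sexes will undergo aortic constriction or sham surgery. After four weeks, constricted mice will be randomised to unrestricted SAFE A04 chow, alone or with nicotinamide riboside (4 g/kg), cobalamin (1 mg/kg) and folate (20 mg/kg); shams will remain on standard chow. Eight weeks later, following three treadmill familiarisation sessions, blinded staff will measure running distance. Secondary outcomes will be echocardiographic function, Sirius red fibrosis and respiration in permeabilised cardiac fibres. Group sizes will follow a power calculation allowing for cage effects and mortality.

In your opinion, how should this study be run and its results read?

Because the vitamins are given in chow, the dose depends on intake, and one might ask whether enough will reach the heart. A 25–30 g mouse eating 3–4 g daily receives roughly 500 mg/kg of nicotinamide riboside, a usual pharmacological dose. Much becomes nicotinamide in the gut and liver, but the heart also uses that to make NAD. Cobalamin and folate are supplied well above requirements and have efficient uptake routes. Over eight weeks, dietary delivery is adequate.

The study can run as designed. Randomise by cage within sex, balance groups on week-four gradient and ejection fraction, and record food intake and body weight. Use fixed exhaustion criteria, and analyse running distance with diet and sex as factors and cage as a random effect, reporting deaths alongside it.

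The primary comparison is between the two constricted groups, with shams showing the size of the deficit. Longer distances would mean that the combination improves exercise capacity, and better function, fibrosis or respiration would support a cardiac contribution. No difference, with a narrow confidence interval, would count against a useful effect of this regimen.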